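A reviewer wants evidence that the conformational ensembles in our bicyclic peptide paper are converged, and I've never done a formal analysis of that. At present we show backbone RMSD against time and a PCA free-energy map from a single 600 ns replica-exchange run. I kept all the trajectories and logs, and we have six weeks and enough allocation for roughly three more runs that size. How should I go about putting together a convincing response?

The core evidence is that independent runs from different structures give the same populations, so queue two new 600 ns runs now. Keep the protocol identical, but use new velocities and very different starting conformers, ideally including one generated independently of your existing ensemble. Check their chirality, amide isomers and bridge geometry first, since these may never interconvert. Hold the third run's allocation in reserve.

While they run, build the analysis on your existing data. From the logs, report neighbour exchange acceptance and round trips per replica. Acceptance of 20 to 40 percent is typical, but several round trips matter more. Reconstruct the continuous replica trajectories too, and show that they move back and forth between the main conformations, because swaps alone can make trapped replicas look well sampled at one temperature.

Then discard equilibration, pool the frames at your temperature of interest, and do one PCA and one clustering so that every run shares the same axes and states. Show the free-energy maps side by side, cumulative cluster populations against time, and first-half versus second-half populations. Estimate errors by block averaging, lengthening the blocks until the error levels off, and compare these with the spread between runs. There is no universal threshold, but major populations within five to ten percentage points and basin free energies within about 0.5 kcal/mol would be persuasive. Put an uncertainty on every number that your conclusions depend on.

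If the runs agree, consider spending the reserve on a hotter ladder or another sampler with the same force field, since repeats of one protocol can all miss the same slow backbone flip. If they disagree but are approaching each other, spend it on extending them. If one slow torsion separates them, use it for metadynamics or umbrella sampling on that torsion. Should differences remain, report the range and limit your claims to what all the runs support.

Aim to finish simulating by week four. In the response, acknowledge that RMSD alone was insufficient, give the agreement in numbers, and update the paper with the pooled results. One supplementary figure showing mixing, population traces and the maps should carry most of the argument.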